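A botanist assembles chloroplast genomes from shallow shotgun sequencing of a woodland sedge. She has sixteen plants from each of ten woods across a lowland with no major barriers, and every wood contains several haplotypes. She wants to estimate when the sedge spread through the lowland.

**1. How do the differences among these genomes arise, and what can mislead her?**

Chloroplast genomes are inherited essentially as one locus and accumulate mutations after their lineages separate. Many lineages separate during an expansion, leaving a peak in pairwise differences. Successive expansions can leave two. Arlequin's spatial expansion model accommodates just one besides the peak at zero, so it may pass while τ describes only the dominant peak. Woods with the same past can then appear very different in age.

**2. What should she examine before trusting τ?**

She should fit every polymorphic wood with at least ten sequences and overlay observed and expected curves, noting any ignored peak. Next she should pool the woods, even if differentiated, because individual woods can lose peaks by chance. Structure also creates pooled peaks, so these must recur within woods. One consistent, well-fitted peak justifies τ and its bootstrap interval. Two recurring peaks, or two groups of τ values, require simulation and must not be averaged.

**3. How would she test and date two events?**

She should simulate both one and two expansions in SPLATCHE, modified if necessary. For two, she fills one grid, then seeds an empty one with about 50 founders. She can begin with 50 × 50 demes, carrying capacity 50, migration 0.1 and growth 0.2, adjusting for the sedge, setting times from the peaks and matching her sample sizes.

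She then compares her curves with the mean and 95% envelope of 1,000 replicates, checking that individual replicates reproduce the variation among woods. Tajima's D and Fu's Fs need not be significant.

Each supported peak gives years = mode × g/(2μL), with generation time g in years, per-site, per-generation rate μ and aligned length L. She should report ranges across woods and rates. Visual agreement with tuned simulations is thin evidence, so she should map haplotype clusters and use nuclear markers to check for secondary contact or old subdivision.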